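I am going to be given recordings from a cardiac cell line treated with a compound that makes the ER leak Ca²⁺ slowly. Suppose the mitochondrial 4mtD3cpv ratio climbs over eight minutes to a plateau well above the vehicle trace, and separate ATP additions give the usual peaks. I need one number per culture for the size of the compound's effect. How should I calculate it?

A slow leak would send me to mito-R-GECO1 if 4mtD3cpv stayed flat, since in a cardiac line that can happen while the red probe responds. But this ratio climbs clearly above vehicle, so my sensor already detects the stimulus and there is no reason to replace it. I'll subtract background from both channels, form the ratio, and take each cell's plateau mean minus its baseline mean, using the same windows throughout. Then I'll average within each culture, subtract the matching vehicle change and report that value.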